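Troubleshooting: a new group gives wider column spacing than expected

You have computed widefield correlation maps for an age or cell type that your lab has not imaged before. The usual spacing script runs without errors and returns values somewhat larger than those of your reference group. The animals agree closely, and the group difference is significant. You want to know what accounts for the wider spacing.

**Possible cause:** The wavelet fit may be measuring your region of interest (ROI). Masking widespread correlation leaves a plateau whose edges can favor long wavelengths. Agreement between animals offers no protection, because similar ROIs give similar answers.

**Deciding test:** Replace the contents of each animal's ROI with one constant value and rerun the script with unchanged settings. If it subtracts the mean, substitute a smooth, nonperiodic decay with matched noise. In each group, run a paired test of real against null wavelengths, and report both with a confidence interval for the difference.

**Supporting checks:** Plot correlation against distance using broadly filtered data. Modules should produce a dip and rebound, while widespread activity falls steadily. Also apply the new group's ROIs to clearly modular maps. If the known spacing survives, those ROIs can reveal comparable columns.

**Resolution:** Accept the wider spacing only if both groups have repeating patches and separate from their nulls. Otherwise, report that spacing could not be established in the group that fails. Modules may still exist there, hidden by widespread activity or spaced near the null value.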